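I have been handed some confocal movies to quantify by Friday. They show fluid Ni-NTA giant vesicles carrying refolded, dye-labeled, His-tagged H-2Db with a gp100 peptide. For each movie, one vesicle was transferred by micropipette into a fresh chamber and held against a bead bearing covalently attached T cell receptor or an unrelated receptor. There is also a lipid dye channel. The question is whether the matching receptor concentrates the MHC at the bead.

Ordinarily I would read contact enrichment as receptor binding, which can mislead because refolded, labeled class I MHC can accumulate between vesicles by itself. That requires MHC on two facing membranes, though. Here each chamber holds one vesicle, and the bead carries only receptor, so no such contact can form.

I will go ahead normally. I will subtract background, divide mean intensity at the bead contact by that vesicle's free-membrane mean, and check that the lipid ratio stays near 1. Greater enrichment with the matching receptor than with the unrelated one will indicate specific binding.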